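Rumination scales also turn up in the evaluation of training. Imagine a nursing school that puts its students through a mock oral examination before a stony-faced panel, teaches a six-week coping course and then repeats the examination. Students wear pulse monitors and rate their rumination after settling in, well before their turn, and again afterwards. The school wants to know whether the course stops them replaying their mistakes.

Take another rating just before the examination, and compare the final score with both baselines on each occasion. Scores can drop beforehand, making a rise look like nothing, or even relief.

With a repeated laboratory stressor, high ruminators' reliable increases over an early baseline can fall from roughly four in ten to almost zero, and a third may finish reliably lower, while pulse and distress still climb. The school could mistake that for successful teaching. Whether examinations behave likewise is uncertain, so pilot both sittings without the course.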